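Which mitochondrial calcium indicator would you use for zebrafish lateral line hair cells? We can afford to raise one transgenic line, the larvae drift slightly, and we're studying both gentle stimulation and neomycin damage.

I'd use mito-GCaMP3 under the hair cell promoter myo6b, since it has reported both mechanically evoked uptake and aminoglycoside overload in this system. Request the established line, or if building your own, include a matrix-targeted red reference protein to help correct focal drift.

1. For gentle stimulation, try a 2 to 4 second fluid jet, allowing several minutes for recovery.
2. For neomycin, start at 50 to 100 µM and take stacks every 30 seconds for an hour. Leave detector headroom, and remember that a plateau may be sensor saturation.
3. For drift, pin or harp the larvae, collect shallow stacks and register them.

Red mito-R-GECO1 is better if you need green for another reporter, though blue light can artificially brighten it. Immobilise with alpha-bungarotoxin for stimulation experiments, since tricaine can dampen responses.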